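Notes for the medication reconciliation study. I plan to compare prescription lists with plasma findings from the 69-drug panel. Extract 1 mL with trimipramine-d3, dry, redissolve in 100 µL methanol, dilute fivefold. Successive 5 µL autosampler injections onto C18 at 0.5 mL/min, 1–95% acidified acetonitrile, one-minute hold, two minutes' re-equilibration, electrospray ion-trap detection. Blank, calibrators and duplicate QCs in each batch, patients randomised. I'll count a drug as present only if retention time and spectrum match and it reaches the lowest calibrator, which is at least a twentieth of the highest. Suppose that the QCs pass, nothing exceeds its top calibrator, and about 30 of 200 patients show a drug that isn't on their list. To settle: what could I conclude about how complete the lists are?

Each positive call needs the right retention time, the right spectrum and a signal reaching the lowest calibrator. Drug carried over from the previous injection would pass the first two tests, so the cutoff is what matters. No sample exceeds the top calibrator, and the cutoff is at least a twentieth of that, so 5% or more of even the strongest sample would have to reappear in the next run. Carryover with a working autosampler and a gradient to 95% acetonitrile is usually a fraction of a percent, roughly tenfold or more below what is needed. It would not account for 30 patients.

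I could therefore conclude that the lists miss at least one drug being taken in about 15% of patients, with a 95% confidence interval of roughly 10–21%. That is a lower bound on incompleteness, since drugs outside the panel or below the cutoff at sampling go uncounted. I'll tabulate the omissions by drug to show where reconciliation would help most.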